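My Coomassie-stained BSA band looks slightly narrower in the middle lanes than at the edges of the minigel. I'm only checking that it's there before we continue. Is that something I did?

Probably not, and it's nothing to worry about. Small differences in band width across a minigel are normal, usually because the middle runs a little warmer or the outer lanes spread sideways where they have no neighbours. If the band is at about 66 kDa against your ladder, your BSA is there and you can carry on.

If you ever want a tidier gel for a figure, load equal volumes, fill the empty wells with 1× sample buffer and run it a little slower, at around 100 to 120 V.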